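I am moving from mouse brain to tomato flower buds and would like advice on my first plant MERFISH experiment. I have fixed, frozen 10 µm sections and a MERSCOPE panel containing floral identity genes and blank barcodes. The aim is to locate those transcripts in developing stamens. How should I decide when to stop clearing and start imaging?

Waiting for brain-like transparency could waste usable slides. Young wheat inflorescence sections stay visible after days of clearing and still produce good MERFISH data. That isn't established for tomato, so try one pilot, with spare sections.

Give them one day with proteinase K at 47 °C, then one to four in enzyme-free clearing buffer at 37 °C. Inspect autofluorescence and DAPI staining, and image even if the buds show. Compare detections per gene barcode with detections per blank, which targets no RNA. If expected genes far exceed blanks, proceed with your experiment.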